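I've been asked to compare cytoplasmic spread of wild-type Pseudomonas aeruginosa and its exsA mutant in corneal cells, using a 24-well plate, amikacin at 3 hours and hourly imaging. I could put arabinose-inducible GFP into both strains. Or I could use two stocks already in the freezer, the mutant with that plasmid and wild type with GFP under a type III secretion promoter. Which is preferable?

Matching labels feels tidier, but it means stimulating every bacterium I watch and then calling its behaviour normal. Equal treatment doesn't guarantee an equal effect, and it leaves me no untreated reference. I'm reminded of chilled plants in bright light, where frequent measuring flashes can depress the photosynthesis being measured, possibly by overloading it.

My version of the flash is arabinose induction, which can reduce type III secretion and cytoplasmic spread, though nobody knows how. The mutant has no such secretion and sits in vacuoles anyway. Wild type would drift towards it, and I'd underestimate what secretion contributes, even with bright, viable bacteria.

So I'll take the freezer pair. Wild type needs no inducer, and only the mutant, which can't turn on the secretion promoter, gets 1% arabinose at 3.5 hours. I'll score location in cells that exclude propidium iodide, without comparing brightness. My wild-type figures will cover only bacteria expressing the secretion system, which undercounts the vacuolar ones. If the whole distribution is wanted, I'll fix parallel wells for inside/outside antibody staining.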